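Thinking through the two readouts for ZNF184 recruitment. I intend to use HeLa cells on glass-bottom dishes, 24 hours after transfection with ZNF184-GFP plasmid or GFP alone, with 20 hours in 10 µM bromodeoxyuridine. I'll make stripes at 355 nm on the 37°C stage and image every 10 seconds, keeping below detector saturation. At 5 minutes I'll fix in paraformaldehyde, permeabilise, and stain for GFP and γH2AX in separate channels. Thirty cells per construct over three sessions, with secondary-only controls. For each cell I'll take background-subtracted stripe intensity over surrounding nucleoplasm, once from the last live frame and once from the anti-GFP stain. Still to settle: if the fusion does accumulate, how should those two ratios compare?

Both readouts follow the same fusion protein in the same cell at almost the same moment. Live fluorescence reports it directly, and the antibody reports it after crosslinking has held it in place. Dividing stripe by nucleoplasm cancels most differences in expression and channel brightness.

Could the tag or overexpression send ZNF184 somewhere the native protein wouldn't go? That bears on extending the finding to endogenous ZNF184, but any such effect would enter both measurements equally, so it doesn't change this comparison.

The γH2AX channel will confirm the stripe's position, and secondary-only controls will check staining background. Fixation takes a little time and antibody signal is not perfectly proportional to protein, so I don't need identical numbers. I'll plot the paired values for each cell, marked by session.

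If the fusion accumulates, both ratios should be above 1, broadly similar and positively correlated, with the strongest live stripes also staining most strongly. GFP alone should stay near 1 in both.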